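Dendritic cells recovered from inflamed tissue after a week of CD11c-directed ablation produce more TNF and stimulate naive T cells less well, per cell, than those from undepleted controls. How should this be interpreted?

The likeliest explanation is a change in which cells you recovered. Ablation removes resident DCs, and inflammation can refill the gate with CD64+ inflammatory DCs, often monocyte-derived, which typically make more TNF and prime naive T cells poorly. The result alone doesn't show that conventional DCs changed function.

1. Check composition first, using CD64, Ly6C and CD88 against CD26, XCR1, CD172a and Mgl2, with absolute counts. In lung, and possibly elsewhere, inflammatory DCs can keep total and CD11b+ DC counts from falling, so judge depletion on XCR1+ cDC1s and Mgl2+ cDC2s.
2. Sort matched subsets and repeat both assays with equal viable numbers. If the difference disappears, composition explains it.
3. If it persists, consider immature replacement DCs or conditioning by cell death and ablation-associated neutrophilia. Include toxin-treated nontransgenic controls for effects of the toxin itself.

Poor stimulation could also be active suppression by nitric oxide, which you can test by mixing with control DCs, with and without an iNOS inhibitor.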